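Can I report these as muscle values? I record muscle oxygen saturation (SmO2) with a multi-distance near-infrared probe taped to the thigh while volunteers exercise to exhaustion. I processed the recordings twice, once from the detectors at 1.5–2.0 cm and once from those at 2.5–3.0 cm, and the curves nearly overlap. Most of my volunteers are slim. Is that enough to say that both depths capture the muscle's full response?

Best answer: No. It shows only that your choice of separation mattered little. The instrument uses the slope of log amplitude against distance, which largely cancels a thin absorber such as skin pigment. A few millimetres of fat, however, lie within the volume sampled by both pairs. Fat resembles muscle in saturation at rest but changes less during exercise, so both curves can be blunted together, even in slim people.

Measure adipose thickness at the probe site in everyone. For each pair, take each person's SmO2 fall from light exercise to exhaustion, plot it against thickness, and fit fall = a + b × thickness. Report b with its confidence interval. A negative slope supports dilution, provided sex or fitness does not explain it. A flat slope settles little with few people or similar thicknesses.

Also compare total hemoglobin (HbT, oxygenated plus deoxygenated) using 100 × (HbT_long − HbT_short)/HbT_short. A positive value suggests layering, because muscle holds more hemoglobin than fat.

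If falls shrink with thickness, call them probably attenuated. If you cannot get thicknesses, say that fat's contribution is unknown.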